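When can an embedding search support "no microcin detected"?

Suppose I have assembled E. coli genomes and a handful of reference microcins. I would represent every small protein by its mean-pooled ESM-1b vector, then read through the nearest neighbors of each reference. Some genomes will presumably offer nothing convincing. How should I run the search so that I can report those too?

Best answer: Rank by Manhattan or Euclidean distance, and show that your pipeline finds microcins you already know are there. The familiar choice, cosine distance, can push a true microcin out of a genome's top five no matter which other microcin you search with. A carrier then looks empty. The other two distances recover the target about nine times in ten, but labs' results vary, so test this on your own data.

Collect open reading frames of 30–150 residues from all six frames, since gene callers can overlook microcins. Embed them and average over residues. For reference q and candidate x, compute Σ|qᵢ − xᵢ| or √Σ(qᵢ − xᵢ)² and sort ascending. Don't scale the vectors to unit length, which would make Euclidean order identical to cosine order. Use several references, as one can find what another misses.

Next, run whole genomes of known carriers through the same code under all three distances, ignoring self-matches. If none retrieves the known genes, inspect the extraction and embeddings and make no claim of absence. If your chosen distance reliably puts them in the top five, go ahead and report genomes without a credible candidate as not detected.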